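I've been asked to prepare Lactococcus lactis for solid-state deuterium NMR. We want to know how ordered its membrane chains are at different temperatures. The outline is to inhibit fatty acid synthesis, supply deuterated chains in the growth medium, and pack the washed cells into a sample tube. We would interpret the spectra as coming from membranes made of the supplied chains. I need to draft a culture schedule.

Two 1:20 passages tempt me, since they should leave only 0.25% old lipid. Yet cerulenin-treated Bacillus subtilis, unable to degrade fatty acids, reportedly takes five to eight in heavy-water minimal medium to clear native chains and adapt. That gives me reason to find Lactococcus's own count.

I'll follow native and intact labeled chains by GC/MS from the starter through every passage, time regrowth, and confirm that inhibited cells cannot grow unfed. I'll pack the tube only when native chains meet my preset limit and growth is consistent.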